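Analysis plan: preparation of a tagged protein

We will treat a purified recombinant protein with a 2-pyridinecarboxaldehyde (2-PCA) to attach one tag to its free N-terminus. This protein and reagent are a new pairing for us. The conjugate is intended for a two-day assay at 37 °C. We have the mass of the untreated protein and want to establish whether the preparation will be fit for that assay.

Acceptance will rest on the number of tags per molecule after cleanup and at the time of use. The reagent's intended specificity is insufficient, because on the lysine-free cytochrome CjX183-D, 2-PCAs add extra tags that survive dialysis. Dialysis clears such extras from RNase A and myoglobin. Which pattern our protein follows has yet to be determined.

1. We will react one aliquot at 50 µM with 100 equivalents of 2-PCA at pH 7.5 and 37 °C for 23 hours.
2. We will record intact mass spectra before and after 24 hours of dialysis at 4 °C, counting species with zero, one and multiple tags. Counts will include adducts 18 Da above the expected dehydrated product. Selectivity will be judged on the dialyzed sample.
3. We will continue dialysis for two days at 37 °C and count again, since RNase A loses over half its tag under those conditions.

Extras that survive the cold step, or too little tag for the assay, will trigger the same test with other reagents. Otherwise, we will prepare the full batch.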